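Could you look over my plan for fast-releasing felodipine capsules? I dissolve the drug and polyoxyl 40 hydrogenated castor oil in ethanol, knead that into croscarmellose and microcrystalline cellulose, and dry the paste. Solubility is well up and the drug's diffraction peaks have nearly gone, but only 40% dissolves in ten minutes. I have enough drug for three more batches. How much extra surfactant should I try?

First, try keeping the cellulose out until after drying. Drying it with the drug solution can slow release despite high solubility and low crystallinity, and more surfactant may achieve nothing. Where this happens, adding it last can roughly double early release.

For your first batch, dissolve one part felodipine and 0.25–0.75 parts surfactant in minimal ethanol. Knead with 2.5 parts croscarmellose alone, dry at 40 °C for a day, and sieve to 0.3–0.85 mm. Blend in dry cellulose until Carr's index, 100 × (tapped density − bulk density) / tapped density, is about 20% or less. You may need ten parts.

Make the second batch with identical amounts and the same sieve fraction, but include the cellulose before drying. Make the third a plain dry blend of drug and powders. Run all three in triplicate and compare the ten-minute values.

You need both controls because the recipe rests on ezetimibe alone and laboratories disagree. Drying with cellulose sometimes beats a dry blend. Adjust the surfactant once you know which route wins for felodipine.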